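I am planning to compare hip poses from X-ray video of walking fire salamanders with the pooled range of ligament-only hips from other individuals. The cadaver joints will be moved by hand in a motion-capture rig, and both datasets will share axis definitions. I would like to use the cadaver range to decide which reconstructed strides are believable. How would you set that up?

Your two sets of angles come from different animals through separate alignments, so shared axes do not guarantee agreement. Ordinary walking reads about 20° past pooled cadaver extension in at least one fire salamander, and whether that is genuine movement remains unsettled.

For a similar excess, have someone independently repeat the pelvic registration and any X-ray alignment for the disputed and nearest cadaver poses. Ignore a gap within repeat error. If it persists, try comparing whole strides from living animals. Until then, hold the stride as unconfirmed and keep your limit where it is.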